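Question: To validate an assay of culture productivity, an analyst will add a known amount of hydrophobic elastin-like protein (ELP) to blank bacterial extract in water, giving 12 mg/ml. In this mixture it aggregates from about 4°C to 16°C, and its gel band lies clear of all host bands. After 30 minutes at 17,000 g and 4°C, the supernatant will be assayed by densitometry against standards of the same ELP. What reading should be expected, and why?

Model answer: Host proteins might be expected to inflate the signal, but none runs with the ELP band.

The assay does, however, equate what survives clarification with what was present, although the analyte is starting to aggregate during that step. Whenever a sample is partway into such a transition, the supernatant represents only a portion of it. That portion can shrink the longer the rotor turns, probably because additional aggregates reach the tube wall.

The added ELP will thus be divided between liquid and discarded debris, while the standards suffer no such loss. The reading will be low, and cultures assayed this way would appear less productive than they are.

About 8 mg/ml is a reasonable expectation. An ELP at the very start of aggregation is still mostly recovered, but loses roughly a third in 30 minutes, compared with a sixth in 2 minutes, which would give about 10 mg/ml. These proportions are known for just one construct and need checking in this extract. The analyst should spin aliquots for 2 to 30 minutes, assay pellets as well as supernatants, and correct for dilution and volume. The shortest adequate spin should then be fixed for all samples, with each reading divided by the recovery measured at a similar ELP concentration, since much more dilute samples begin aggregating at higher temperatures and may lose less. If the supernatants will also be purified by warming, this should be tried ahead of urea, which at 4 M can hold off the transition beyond 50°C.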